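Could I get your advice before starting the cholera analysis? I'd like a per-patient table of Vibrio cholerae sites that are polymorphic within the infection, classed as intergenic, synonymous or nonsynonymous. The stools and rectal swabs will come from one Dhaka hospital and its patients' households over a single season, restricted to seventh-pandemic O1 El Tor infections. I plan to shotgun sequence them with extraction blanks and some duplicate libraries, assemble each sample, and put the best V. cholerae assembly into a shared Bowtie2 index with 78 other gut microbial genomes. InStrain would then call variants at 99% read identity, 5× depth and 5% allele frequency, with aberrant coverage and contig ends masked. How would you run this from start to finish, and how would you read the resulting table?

A V. cholerae cell leaving the gut cools, meets oxygen and changes its transcription within minutes, but its DNA sequence stays the same. Shifting allele frequencies would take generations of unequal growth or selective DNA loss. Prompt freezing without enrichment makes either unlikely, so the sequenced population should represent what was shed.

Its DNA fragments then meet a reference from another patient, which could cause misalignment, especially between genes. However, the identity filter tolerates about one difference per hundred bases, whereas seventh-pandemic strains from one place and season typically differ by a few to a few hundred substitutions across four million. Almost every read pair will match, and fixed differences are reported separately from polymorphisms. Repeats and mobile elements are local exceptions, largely handled by masking.

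Whether a rare allele gets sampled matters more. At 5×, a 5% allele is usually missed, and dependable detection near that frequency takes a few hundred reads. This limits comparisons of counts without invalidating well-supported calls.

The plan can proceed as designed. Freeze samples promptly, extract alongside blanks, sequence, trim and remove human reads. Assemble and bin each sample, choose the most complete, least contaminated V. cholerae genome, and confirm that none of the other 78 is the same species. Predict genes with Prodigal, map competitively with Bowtie2, and run InStrain with the gene file and stated thresholds. Apply the masks, retain sites with at least two supported alleles, check agreement between duplicate libraries, and inspect tight variant clusters for stray reads. Tabulate each patient's intergenic, synonymous and nonsynonymous sites alongside depth and callable length.

Read the entries as within-infection polymorphisms, probably few per patient. A zero at low depth is uninformative, and patients should be compared at matched depth. A nonsynonymous majority alone does not indicate selection, since roughly three quarters of random coding changes alter an amino acid.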